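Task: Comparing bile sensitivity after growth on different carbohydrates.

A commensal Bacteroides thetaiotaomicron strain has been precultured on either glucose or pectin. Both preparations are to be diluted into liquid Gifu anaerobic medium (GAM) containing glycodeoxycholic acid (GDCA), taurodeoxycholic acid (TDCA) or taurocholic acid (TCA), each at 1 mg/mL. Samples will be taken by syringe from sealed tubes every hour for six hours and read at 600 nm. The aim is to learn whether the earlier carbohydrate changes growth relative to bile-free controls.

GDCA at 1 mg/mL is 0.1%, a level at which GAM cultures can gradually become a gel. A normal appearance at inoculation is no guarantee. Once thickening starts, a syringe no longer collects a representative sample, so both optical readings and colony counts carry errors of unknown size and direction.

Prevention: Prepare GDCA at 0.5 mg/mL (0.05%). Leave TCA and TDCA at 1 mg/mL, as TDCA's close relationship to GDCA does not make it unusable.

Verification: The gelling is poorly characterized, and its dependence on the organism is unknown. Run each condition for the whole six hours with and without bacteria, tipping the tubes and drawing from them hourly. Wherever flow slows, reject the readings, decrease the dose and repeat. If 0.1% GDCA or more is essential, measure a minimum inhibitory concentration on an agar that supports this species.

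Analysis: Express each blank-corrected OD600 as a percentage of the corrected bile-free value for the same preculture and hour. Compare glucose with pectin within each salt, because the salts are now at unequal doses.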